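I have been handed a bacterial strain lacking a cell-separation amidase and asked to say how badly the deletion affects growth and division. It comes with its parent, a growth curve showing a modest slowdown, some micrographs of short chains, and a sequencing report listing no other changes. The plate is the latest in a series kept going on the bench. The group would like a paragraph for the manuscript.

My first question is how many passages separate this plate from the original colony. A mutant like this can shed much of its slow growth and chaining in roughly five, with no suppressor showing up in the sequence. Repeating the growth curve might only give me a more precise description of an adapted strain. That warning rests on qualitative evidence from one species, with the mechanism unsettled, so I need my own comparison.

Above all, I need early material. If nobody froze the first isolates, I will rebuild the deletion and freeze several independent mutants immediately, keeping the tiny and sticky ones. Construction streaks count as passages.

I will record growth, colony texture and morphology as soon as I have colonies. Plates come first, because the sickest isolates may fail in broth.

Then I will carry the mutants and parent through five passages, or as many as the bench strain has had if that is more, freezing along the way. Early and late stocks get measured together after as little regrowth as possible.

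For chains, I want the entire length distribution, clumps included, from barely handled samples under the light microscope. Short chains can be present at both stages, so the telling change would be the longest ones vanishing. Electron micrographs could miss those through clumping.

Each trait gets its own score. A motility defect could persist while growth recovers.

I will also sequence both stages and complement the deletion. Those checks look for secondary mutations and connect the defects to the gene, but neither tells me the original severity survived.

If the defect fades, my paragraph will give both states with passage numbers and treat the earliest as the best estimate. If fresh isolates match their descendants, bench cultures will do for those traits, though probing adaptation within the first colony would take inducible depletion. If I cannot get early material, I will describe a passaged strain with no detected secondary mutations whose initial defect may have been greater, without calling the enzyme minor.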